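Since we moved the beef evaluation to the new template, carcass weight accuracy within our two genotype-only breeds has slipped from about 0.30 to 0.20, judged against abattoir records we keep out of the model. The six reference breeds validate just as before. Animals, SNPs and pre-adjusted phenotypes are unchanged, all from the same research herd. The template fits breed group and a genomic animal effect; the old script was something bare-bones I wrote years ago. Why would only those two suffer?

My best bet is the breed group effect. If your old script fitted only a mean, the SNP effects learned from differences between breeds as well as within them. Fitting breed as fixed removes most of that between-breed information. The reference breeds hardly notice, since they have their own records and relatives. The other two rely entirely on borrowed information, and can lose real ranking ability, especially if they are composites or vary in ancestry from your heavier and lighter breeds. In a single herd, those breed differences are probably largely genetic and worth keeping. A fixed breed effect doesn't always cost accuracy, though, so confirm it in your own data.

I would work through it in this order:

1. Rerun the template with breed group removed and everything else unchanged, and check what the old script fitted. If accuracy returns to about 0.30, you have the cause. You can then use that model for the two breeds, or for all eight if validation and bias hold up.

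2. If that works but you need to retain breed group, try fitting it as random. For admixed animals, you can also add back the breed solutions weighted by each animal's genomic breed proportions. Adding one constant per breed won't help, because it cannot change a within-breed correlation. Fixed principal components are a risky substitute, as their slopes can extrapolate badly to new breeds.

3. If removing breed changes nothing, compare the two genomic relationship matrices. Centring within breed, different allele frequencies or blending with pedigree can alter the across-breed links on which those animals depend. Feeding the old matrix into the template tests this directly.

4. Before changing the routine evaluation, bootstrap the difference between old and new accuracies on the same animals, separately for each breed and ideally by sire family. With only a few hundred carcasses, some of a 0.10 gap could be chance. Also compare the models by leaving out each reference breed in turn and scoring accuracy within it, since random cross-validation can hide this problem.

If the gap is real and neither change closes it, keep the old script for those two breeds while you compare variance components and check how the template assigns animals whose breed has no phenotypes.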